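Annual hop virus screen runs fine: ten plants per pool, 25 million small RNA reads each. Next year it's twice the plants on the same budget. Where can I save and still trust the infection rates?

Save on sequencing and take the rates from RT-PCR. Infected plants can yield so few viral small RNAs that even a heavily infected pool looks negative at 25 million reads. How often that happens in hop is uncertain, so check this year's negative pools by RT-PCR.

I'd keep ten plants per pool, retaining individual extracts. Subsample this year's data to 5, 8 and 12 million reads, and choose the lowest that still finds every virus somewhere. Around 10 million is a reasonable bet for discovery.

Get a quote first, because library preparation doubles and may swallow the saving. If so, sequence pools of twenty at 25 million reads and keep the ten-plant subpools. Either way, test every ten-plant pool by RT-PCR for each virus found or expected, then the members of positive pools.

Bigger pools alone would weaken your rates: at 15% prevalence, about 80% of ten-plant pools contain an infected plant, against 96% with twenty. For anything that common, as hop latent viroid often is, test 100 random plants individually instead, which gives a margin of ten percentage points at worst.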